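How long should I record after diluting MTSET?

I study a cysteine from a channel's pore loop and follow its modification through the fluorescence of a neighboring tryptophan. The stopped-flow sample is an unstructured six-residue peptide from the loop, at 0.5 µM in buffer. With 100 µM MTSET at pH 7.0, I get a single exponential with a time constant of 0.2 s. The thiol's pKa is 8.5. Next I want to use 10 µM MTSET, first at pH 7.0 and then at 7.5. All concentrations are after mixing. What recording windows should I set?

Set about 10 s at pH 7.0 and about 4 s at pH 7.5. Ordinary second-order kinetics will serve here.

Proportional scaling can mislead in an intact channel, where reagent may bind and then wait for a slow conformational change to uncover the cysteine. At high concentrations that wait sets a minimum time constant, so neither dilution nor a more reactive thiol has its expected effect. Your cysteine, however, is on a short, unstructured peptide in solution. There is no pore to hold the reagent and no fold that must open, so you can calculate as usual.

1. Confirm that reagent remains in excess. At 10 µM you have twenty times more MTSET than peptide, so its concentration stays nearly constant and τ = 1/(kC) applies.

2. Obtain the rate constant from your existing trace. At pH 7.0, k = 1/(0.2 s × 0.0001 M) = 50,000 M⁻¹ s⁻¹.

3. Scale for dilution. Ten times less reagent gives a time constant ten times longer, or 2 s.

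4. Scale for pH. MTSET is permanently charged, so the ionization that matters is that of the cysteine, which reacts as the thiolate. That fraction is 1/(1 + 10^(pKa − pH)), or about 0.031 at pH 7.0 and 0.091 at pH 7.5. The reaction should run about three times faster, giving a time constant near 0.7 s.

5. Record for at least five time constants, which captures about 99% of the change and gives the windows above. Add a little extra if you want a longer final baseline.

6. Fit each trace to a single exponential with a free endpoint, and report k together with its pH.

Make the MTSET dilution just before each set of shots, because it hydrolyzes in buffer, and more quickly as pH rises. Keep temperature and ionic strength matched between the two buffers.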